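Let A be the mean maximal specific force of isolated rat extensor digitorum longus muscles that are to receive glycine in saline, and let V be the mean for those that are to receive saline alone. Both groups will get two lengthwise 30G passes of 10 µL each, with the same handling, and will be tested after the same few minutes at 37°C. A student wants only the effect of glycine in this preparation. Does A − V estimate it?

Start with uninjected force, U. The needle procedure subtracts P, about 0.3U even without fluid, and this much saline subtracts nothing detectable. Thus V = U − P.

Writing glycine's effect in injected muscle as G gives A = U − P + G.

Trouble arises when the reference is uninjected, because A − U = G − P charges the procedure to glycine. Here both groups undergo the same injection, so P cancels, whatever produces it, leaving A − V = G. Use the ordinary difference between means and report its confidence interval.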